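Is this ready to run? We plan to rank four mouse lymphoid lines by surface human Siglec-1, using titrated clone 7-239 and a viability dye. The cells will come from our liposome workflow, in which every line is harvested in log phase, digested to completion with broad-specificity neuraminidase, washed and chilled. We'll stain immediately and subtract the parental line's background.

You are inferring amount from one antibody site, which misleads when that site is more exposed in some samples than in others. Clumps of huntingtin protein can look hollow with one antibody, probably because its site is less available inside.

For Siglec-1, the obstruction comes from sialic acids on the same cell. They hinder even nanomolar 7-239, so 7D2, which barely responds to their removal, is the better guide when comparing digested with undigested cells.

All your lines, however, will be fully digested, and immediate cold staining gives the sugars little chance to return. Go ahead with 7-239, gate on live single cells, and rank the lines by background-subtracted median fluorescence.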